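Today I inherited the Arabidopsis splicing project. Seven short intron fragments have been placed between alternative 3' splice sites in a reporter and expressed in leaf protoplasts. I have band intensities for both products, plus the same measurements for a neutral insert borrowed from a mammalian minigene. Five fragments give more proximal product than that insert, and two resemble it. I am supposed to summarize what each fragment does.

I am tempted to list five enhancers and two blanks, but a suppressing reference would give this pattern with five inert fragments and two suppressors. An insert picked for lacking exonic signals can still contain an intronic element. In human cells those tend to suppress the proximal site. I cannot assume that direction in plants, so I must measure it.

I will check controls and junctions for exonic enhancers, exonic silencers and complete conserved intronic motif families, using plant lists where available. Since lists miss things, my main effort goes into six to nine unrelated controls of matching length, each transfected into protoplasts three times.

My measure is distal / (distal + proximal). I will openly reclassify controls whose motif predicts their shift and still display unexplained outliers. Fragments get a t test against the mean of those left, at p below 0.01, and then against the most suppressive one. Differences among controls will tell me how large an effect matters.

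Until then, the two lookalikes remain unresolved and the five enhancers unconfirmed.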